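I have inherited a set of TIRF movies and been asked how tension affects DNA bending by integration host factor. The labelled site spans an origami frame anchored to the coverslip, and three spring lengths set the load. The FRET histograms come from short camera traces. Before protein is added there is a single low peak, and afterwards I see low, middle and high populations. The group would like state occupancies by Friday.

Most people would fit three free Gaussians and call the middle one half-bent, since it needs protein. But every movie also contains origami. A signal requiring both would pass our protein-free control, whichever detector we used.

So I first need the same labelled site tethered as a plain duplex, with and without protein, under identical buffer, concentrations and trace selection. I also want a frame with its spring cut, plus another sequence and protein.

Suppose the middle density is absent from the duplex yet persists in all origami samples with protein, even without tension. Then I'll model it as background, taking its area from normalised histograms with well-resolved outer peaks and holding that constant so it cannot swallow real signal. My occupancy becomes f = A_bent/(A_bent + A_unbent). Counting a background share m as bent would add m(1 − f), flattening the force response. I'll check residuals and vary the fixed area.

If the duplex shows it too, or it follows load, I'll leave it free and examine dye effects, fast exchange or a true intermediate. This background's cause is unknown, so I cannot assume our frame has it.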